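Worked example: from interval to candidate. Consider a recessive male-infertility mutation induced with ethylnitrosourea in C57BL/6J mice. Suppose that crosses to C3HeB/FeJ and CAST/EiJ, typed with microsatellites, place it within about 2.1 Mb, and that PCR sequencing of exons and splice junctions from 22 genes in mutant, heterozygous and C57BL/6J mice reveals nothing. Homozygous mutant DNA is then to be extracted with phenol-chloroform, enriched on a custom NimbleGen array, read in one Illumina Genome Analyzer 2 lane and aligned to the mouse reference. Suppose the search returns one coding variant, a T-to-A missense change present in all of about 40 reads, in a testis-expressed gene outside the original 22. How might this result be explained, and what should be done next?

Your first screen covered only 22 genes, so a mutation elsewhere in the interval fits its negative result. Could handling have created this one? Phenol can promote guanine oxidation, giving mainly G-to-T changes, and heat during hybridisation can deaminate cytosine, giving C-to-T. These affect scattered molecules, as do polymerase and sequencing errors, while array probes slightly favour the reference allele. None plausibly gives T-to-A in all 40 reads, provided these have varied start points.

A pre-existing strain difference would appear in every read. However, your mutagenised strain is also the reference strain, and colony drift is very unlikely to place a coding change within this particular 2.1 Mb. A C3H or CAST segment would generally bring many variants.

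The likeliest explanation is a homozygous, causative ENU mutation in a gene you had not sequenced. T-to-A is characteristic of ENU, and at roughly one induced change per megabase, a single coding hit is reasonable. Confirm it by Sanger sequencing in mutants, carriers and the parental strains, and check cosegregation in your closest recombinants. Fill any exon coverage gaps, examine residue conservation and the protein in testis, then establish causation by transgenic rescue or failure to complement an independent allele.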